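Mutating an ion channel is meant to tell you where a drug binds. In the acid sensor ASIC3, certain external mutations abolish amiloride's shift of the pH at which the channel desensitizes. But they move that pH without any drug, so they may have upset the gating and left binding alone.

Biochemists have a mutant of the yeast origin recognition complex that is supposed to lack only ATP hydrolysis. In stringent conditions it binds DNA poorly too. Each time, we risk charging two injuries to one function.

Keep that in mind for this proposal.

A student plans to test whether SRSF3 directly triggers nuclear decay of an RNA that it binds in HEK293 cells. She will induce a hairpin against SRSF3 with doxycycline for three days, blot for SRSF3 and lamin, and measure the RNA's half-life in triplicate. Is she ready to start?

Her tool is broader than her question, and when you pull out a component, the things it was holding up can go too. She means to remove RNA recognition. The disposal apparatus, like the channel's gate or the complex's grip on DNA, is merely assumed to work. If it doesn't, she'll overestimate direct targeting.

We know that in HeLa cells SRSF3 knockdown reduces RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT, so bound RNAs may be stabilized indirectly. Her cells may differ, and she should find out. She needs those three antibodies for every knockdown and control, plus primers for a known NEXT substrate. If NEXT falls, her interpretation must include that indirect route.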